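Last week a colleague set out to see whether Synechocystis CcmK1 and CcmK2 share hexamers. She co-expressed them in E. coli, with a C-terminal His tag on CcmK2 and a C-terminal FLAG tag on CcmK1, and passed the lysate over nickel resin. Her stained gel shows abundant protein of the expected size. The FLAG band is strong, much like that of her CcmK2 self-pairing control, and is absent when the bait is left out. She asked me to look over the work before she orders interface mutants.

She can order the mutants in these constructs. Tagging both C-termini causes trouble when it damages the bait or weakens the partner signal. That happens with Synechocystis CcmK4, which appears to be proteolysed when tagged there and should instead carry N-terminal His alongside C-terminally FLAG-tagged CcmK3. Her proteins, however, are CcmK1 and CcmK2, a pair for which two C-terminal tags work. Her intact bait and strong band leave ample room to see a loss of association. She should run each mutant beside wild type and compare FLAG signal relative to recovered bait.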